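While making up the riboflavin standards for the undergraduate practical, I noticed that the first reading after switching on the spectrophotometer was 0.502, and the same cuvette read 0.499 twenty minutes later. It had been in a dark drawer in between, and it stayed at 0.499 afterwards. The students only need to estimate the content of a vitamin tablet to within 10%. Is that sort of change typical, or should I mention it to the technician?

That's entirely typical, and there's no need to mention it to the technician. A change of 0.003 is only 0.6% of your reading, well inside the students' 10% target. It is most likely ordinary warm-up drift or a slight difference in how the cuvette sat, and the steady readings afterwards are reassuring.

For the practical, switch the instruments on 20 to 30 minutes beforehand and blank them once they're warm. Keep the standards and tablet extracts in foil or amber bottles, since riboflavin degrades in light. Getting all the riboflavin dissolved and removing cloudy tablet filler will matter much more to the students' results than this drift.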